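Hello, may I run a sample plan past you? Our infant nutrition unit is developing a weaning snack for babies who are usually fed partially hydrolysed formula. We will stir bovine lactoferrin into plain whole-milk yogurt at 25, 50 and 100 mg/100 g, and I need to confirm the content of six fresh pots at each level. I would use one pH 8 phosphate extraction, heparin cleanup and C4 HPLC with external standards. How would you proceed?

Your plan suits these samples. The extraction trouble in this assay arises with products such as partially hydrolysed formula, some of which give up only about half their added lactoferrin in one plain round. Experience varies between labs, so people assaying those formulas check their recovery. Your pots contain plain yogurt, for which a single extraction works well. What the babies otherwise drink never enters the tube.

Mix each pot thoroughly, weigh a portion and extract it once in your pH 8 phosphate. Centrifuge, take the supernatant clear of the fat and make it up to a known volume.

Pass a measured aliquot through an equilibrated 1 mL heparin column. Rinse with 10 mL of 200 mM phosphate and release the protein with 5 mL of 50 mM phosphate plus 1 M NaCl, keeping both at pH 8. Read the C4 peak at 280 nm against your standards.

Apply the dilution factors, divide by the portion's mass, and report the mean and standard deviation of the six pots at each level.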